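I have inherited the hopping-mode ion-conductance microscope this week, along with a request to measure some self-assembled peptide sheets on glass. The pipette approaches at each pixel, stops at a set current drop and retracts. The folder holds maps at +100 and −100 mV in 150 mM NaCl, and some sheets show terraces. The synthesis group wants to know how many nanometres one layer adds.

Hopping still stops on a current threshold, so I expect surface charge to affect where the tip halts. That gap is widest over nearly neutral material and narrows with either sign of charge. Flipping the bias roughly mirrors the curve, which means a mean of my two maps would still depress whichever surface is strongly charged.

I should therefore use the terraces. From peptide to identical peptide, the gaps cancel and the step gives the layer thickness. I will level and align the maps, then form Δh = h(−100) − h(+100). This tracks charge contrast almost linearly, so any terrace edge I measure must vanish in it. I will leave Δh in nanometres, since the conversion of 5.8 mC/m² per nm assumes a 99% setpoint and comes from continuous-feedback work.

The first layer's height above glass needs either simulated standoffs for my pipette or atomic force microscopy at about 100 pN. I will book the latter and measure some terraces too, because this behaviour is expected but untested in hopping mode.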